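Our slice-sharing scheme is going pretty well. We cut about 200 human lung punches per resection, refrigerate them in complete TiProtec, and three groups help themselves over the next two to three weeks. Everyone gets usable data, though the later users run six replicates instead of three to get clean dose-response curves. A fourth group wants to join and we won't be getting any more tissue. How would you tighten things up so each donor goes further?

I'd replace self-service with booked allocations and get everyone's experiments started within 7 to 10 days. Needing six replicates suggests that the punches become more variable with storage, so earlier use is probably your biggest saving. An eight-condition curve takes 24 punches in triplicate and 48 with six replicates. One early and two late groups therefore use 120 punches for a curve each, while four early groups would use 96.

Store any punches needed beyond day 14 in TiProtec without deferoxamine and LK 614. These iron chelators are fine for two weeks, but can roughly halve lung slices' metabolic activity by day 21, which may be costing you replicates.

The later groups might simply have noisier assays, so check by having one run the same curve at about days 3 and 21 on the next donor, using both formulations for the late run. If the early run is tighter, storage is the cause. Compare EC50s and maximum responses too, since extra replicates won't correct a drift in the biology. Omitting chelators may not reduce scatter, so judge by these curves and resazurin after rewarming, as live/dead staining can miss the loss.

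For each resection, I'd do the following:

- Allocate 40 punches per group, with 15 for quality checks and 25 in reserve. Release unclaimed punches on day 7.
- Alert everyone when surgery is scheduled, and give metabolic and functional assays the first slots.
- Give each group separate containers, so that withdrawals don't warm the whole stock. Keep them at a logged 4 °C, away from the back wall.
- Randomize punches across groups and doses, setting aside those with pleura, large vessels or poor agarose filling.
- Standardize recovery by washing out the TiProtec and culturing overnight. Run a baseline resazurin assay, exclude poor punches by a preset threshold, and normalize to each punch's baseline where appropriate.
- Share readouts when treatments overlap, since one punch can supply supernatant plus RNA or histology.

If the assays are equally noisy early on, pilot more concentrations in duplicate and fit the whole curve. Smaller punches also help when signal is plentiful: going from 6 mm to 4 mm roughly doubles the yield.

For a group that can't start promptly, have someone treat and harvest its punches early, or cryopreserve its share on cutting day once you've validated its assay after thawing.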